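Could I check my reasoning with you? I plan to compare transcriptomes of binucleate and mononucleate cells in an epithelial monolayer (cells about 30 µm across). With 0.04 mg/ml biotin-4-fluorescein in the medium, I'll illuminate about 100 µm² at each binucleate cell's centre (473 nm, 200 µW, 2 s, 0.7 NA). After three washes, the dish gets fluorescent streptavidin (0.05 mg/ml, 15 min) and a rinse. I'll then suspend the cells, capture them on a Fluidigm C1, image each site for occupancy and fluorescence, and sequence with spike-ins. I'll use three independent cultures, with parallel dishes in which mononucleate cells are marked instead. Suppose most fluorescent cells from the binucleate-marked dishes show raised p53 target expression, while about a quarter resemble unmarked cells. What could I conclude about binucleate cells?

You could conclude that binucleate cells in this culture are associated with an active p53 response, but that they aren't uniform: roughly three quarters show it at the time of sampling and a quarter don't. That assumes the pattern holds across your three cultures and the marked mononucleate cells stay at baseline.

My first thought about that quarter is whether they could be mononucleate neighbours that picked up the tag. Let me check the geometry. An area of 100 µm² is about 11 µm across, so in the centre of a 30 µm cell it leaves roughly 9 µm of margin all round. At 0.7 NA the focus is under a micrometre wide, and although the beam spreads above the cell, its intensity falls quickly. The reactive products are also too short-lived to travel far. To explain a quarter of your fluorescent cells, you would need to tag one neighbour brightly for every three targets, which is implausible with that margin. Imaging the capture sites also lets you exclude empty sites and obvious doublets, so I'd take those cells as binucleate.

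Could marking or dissociation have switched on p53? The marked mononucleate cells get the same light, reagents and handling, so comparing against them deals with that. The spike-ins and ordinary library quality checks will identify poor libraries, and scoring several targets together, such as CDKN1A, MDM2 and BTG2, keeps dropout of one transcript from deciding a cell's category.

I'd report the fraction with a raised p53 score in each culture alongside the marked mononucleate fraction. The finding fits the familiar p53 response to failed cytokinesis, though it is an association and doesn't establish which came first. The quieter cells might be newly binucleate or might never mount the response, and either way they belong in your description of the population.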